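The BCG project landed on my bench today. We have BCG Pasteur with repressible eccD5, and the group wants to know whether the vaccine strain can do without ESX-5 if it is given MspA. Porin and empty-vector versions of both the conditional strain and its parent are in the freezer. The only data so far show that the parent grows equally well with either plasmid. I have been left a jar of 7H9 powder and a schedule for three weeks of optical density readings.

The parent's curves tell me little about how the conditional strain will tolerate this medium. In M. tuberculosis, an ESX-5 knockdown carrying MspA can be inhibited by either the copper or the zinc in 7H9, even unrepressed, while wild type with the porin is fine. The powder contains both, so a full rescue could look partial. That BCG behaves likewise is plausible, but I must check.

I will build the base from ingredients, omitting copper, zinc, iron, albumin and Tween, and adding 0.5% glycerol and 0.01% tyloxapol. Separate flasks will get back copper sulfate hydrate at 1 mg/L, zinc sulfate hydrate at 1 mg/L, or ferric ammonium citrate at 40 mg/L. Iron is the one to restore generally if growth is too feeble.

All four strains will run with and without 100 ng/mL anhydrotetracycline, after three days of pre-depletion for the repressed arms, with weekly replenishment and matched antibiotics. Within one medium, I want glycerol-dependent growth of the repressed porin strain at control rates while its vector partner stays inhibited. Then I will blot for EccD5 and check that PDIM lipid remains.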